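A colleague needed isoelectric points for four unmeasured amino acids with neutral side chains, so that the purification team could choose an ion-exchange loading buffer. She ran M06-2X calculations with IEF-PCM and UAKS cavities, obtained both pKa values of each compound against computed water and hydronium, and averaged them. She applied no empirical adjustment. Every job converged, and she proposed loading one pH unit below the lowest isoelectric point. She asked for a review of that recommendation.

A solute's electron density does not stop at the wall of its continuum cavity, and anions and zwitterions spill the most. How the model handles this affects the pKa. Her setup can overestimate values by roughly two units, and averaging preserves any shared bias. A compound she expects to bind as a cation could therefore be essentially neutral in her buffer.

The pKa values should be recalculated using D-PCM with explicit compensation for the escaped charge. Expect an improvement of roughly half a unit to a unit in typical error, apparently from reduced upward bias. Switching to D-PCM without compensation forfeits that gain.

1. Keep her geometries and thermal corrections if they describe each state's lowest conformer in solution, for instance at IEF-PCM/6-31+G*.
2. Repeat the Gaussian 09 single points using `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, crucially, `ICOMP=4` as extra PCM input. Do not enlarge the basis or alter the cavity.
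3. Look for compensation, cavitation, dispersion and repulsion in the logs, and add the thermal corrections.
4. Redo water and hydronium the same way, so that their errors can cancel those of the solutes.
5. Convert ΔG for HA + H2O → A⁻ + H3O⁺ through pKa = ΔG/1.364 − 1.74, using kcal/mol, 298 K and 1 M states.
6. Verify that autoionization gives about 15–16 from pKw = ΔG/1.364 − 3.48. Inspect signed carboxyl and amino errors for known analogues too, since the recipe lacks independent validation.
7. Average the two new pKa values to obtain each isoelectric point, and calculate the net charge at the proposed pH.

Individual pKa values may still miss by one or two units, which can exceed her margin. The team should try binding a small portion before committing the batch.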